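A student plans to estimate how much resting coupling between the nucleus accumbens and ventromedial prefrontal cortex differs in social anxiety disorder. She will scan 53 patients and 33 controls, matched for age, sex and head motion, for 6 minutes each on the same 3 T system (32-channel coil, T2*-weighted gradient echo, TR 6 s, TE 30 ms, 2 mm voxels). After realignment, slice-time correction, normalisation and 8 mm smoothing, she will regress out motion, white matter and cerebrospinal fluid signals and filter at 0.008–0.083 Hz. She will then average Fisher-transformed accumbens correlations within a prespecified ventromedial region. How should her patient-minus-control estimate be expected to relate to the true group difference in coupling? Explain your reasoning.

The ventromedial prefrontal cortex lies near air-filled sinuses and loses signal in gradient-echo images. Noise weakens measured correlations, so poorer signal in patients could look like reduced coupling. For that to happen, however, patients would need systematically different sinus anatomy, head positioning or movement. Both groups share the scanner, coil and sequence, they are matched for age, sex and motion, and there is no good reason to expect social anxiety to alter the local magnetic field. The 2 mm voxels also limit dropout, while smoothing and regional averaging suppress thermal noise. A signal deficit specific to patients is therefore unlikely to drive the comparison.

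The noise that remains is shared, and it tends to scale down both groups' correlations together. As an illustration, retaining 90% of true correlations of 0.20 and 0.30 would turn a difference of −0.10 into −0.09. It would not create a difference where none existed.

Six minutes at a TR of 6 s gives only 60 volumes, so individual correlations will be imprecise. Assuming a between-person standard deviation of roughly 0.2 in Fisher z, the group difference would have a standard error of about 0.045. Because the region is prespecified, there is no inflation from selecting the strongest voxels.

Her estimate should therefore be a fair, somewhat conservative reflection of the true group difference, with the correct sign on average and ordinary sampling error around it.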